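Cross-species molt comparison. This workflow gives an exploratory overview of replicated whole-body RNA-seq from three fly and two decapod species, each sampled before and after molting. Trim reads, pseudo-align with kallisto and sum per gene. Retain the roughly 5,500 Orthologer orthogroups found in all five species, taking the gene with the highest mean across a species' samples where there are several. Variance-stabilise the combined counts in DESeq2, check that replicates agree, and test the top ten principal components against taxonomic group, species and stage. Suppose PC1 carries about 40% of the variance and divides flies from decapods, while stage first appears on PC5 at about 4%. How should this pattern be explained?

The pattern means that baseline expression differs far more between flies and decapods than it does across a molt, with a smaller stage signal lying underneath. This is the expected result.

The two lineages separated roughly 500 million years ago, and their whole bodies differ in tissue proportions, physiology and gene regulation. Those differences affect thousands of orthogroups in every sample, whereas molting changes a subset, often in tissues diluted by the rest of the body. Five species can also occupy four axes through their mean differences alone, so PC5 is a natural place for stage to emerge.

Differences in annotation, library preparation or the paralogue selected can add to the offsets between species, so 40% is not a precise measure of evolutionary divergence. They are unlikely to overturn a split that groups three flies against two decapods along such a deep biological divide.

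The 4% does not imply that molting is unimportant or unconserved. To examine it directly, centre each orthogroup within species and repeat the PCA, or compare within-species fold changes across the molt.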